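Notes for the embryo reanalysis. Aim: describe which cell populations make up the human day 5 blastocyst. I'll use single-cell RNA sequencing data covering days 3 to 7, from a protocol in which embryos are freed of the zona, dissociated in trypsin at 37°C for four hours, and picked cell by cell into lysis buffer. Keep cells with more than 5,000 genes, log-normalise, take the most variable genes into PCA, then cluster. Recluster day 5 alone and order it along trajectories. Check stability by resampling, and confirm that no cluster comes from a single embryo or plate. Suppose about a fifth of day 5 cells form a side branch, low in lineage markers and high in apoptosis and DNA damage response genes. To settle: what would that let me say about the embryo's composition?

I need to trace what these cells went through before lysis. Zona removal, whether by acid or protease, is usually brief, and picking takes little time per cell, so I doubt either would reprogramme a fifth of them. The trypsin step is different. Dissociation normally takes minutes to tens of minutes, whereas this lasts four hours at 37°C. Besides separating cells, trypsin strips adhesion proteins and growth factor receptors, leaving cells without contact or survival signals while they are warm enough to transcribe. Four hours is ample for stress and p53 responses, the onset of detachment-induced apoptosis, and the decay of short-lived lineage transcripts. That would produce the very signature of my side branch.

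Would my checks notice? Early apoptotic cells this rich in RNA can still exceed 5,000 genes. Every embryo received the same treatment, so the artefact would recur across embryos and plates and survive resampling. A trajectory would simply arrange degrees of damage into a branch. Even enrichment at day 5 wouldn't clear it, because sensitivity to dissociation can change as junctions and lineages form.

Against that, intact blastocysts do contain dying, aneuploid and excluded cells, so some of the branch could be real. But the treatment is severe enough to generate much or all of it, and it could also preferentially destroy other cells. Regressing out stress genes would not tell me when the damage began.

I could therefore say only that a fifth of the recovered day 5 cells show a stressed, apoptotic profile after prolonged dissociation, with handling the leading explanation. I couldn't call them a population of the embryo or a developmental fate. I'd describe trophectoderm and inner cell mass, with emerging epiblast and primitive endoderm where markers support them, from the remaining cells, treating proportions cautiously. Claiming more would require finding the branch in rapidly dissociated embryos or, better, comparable numbers of lineage-marker-low cells positive for cleaved caspase-3 or γH2AX in embryos fixed intact.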